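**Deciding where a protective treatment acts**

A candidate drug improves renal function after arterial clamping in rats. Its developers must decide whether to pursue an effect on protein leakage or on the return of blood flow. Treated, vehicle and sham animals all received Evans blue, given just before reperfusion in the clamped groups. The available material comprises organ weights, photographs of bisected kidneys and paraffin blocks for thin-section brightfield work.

Separating these mechanisms requires two readouts. In thin fixed sections, visible Evans blue marks intravascular blood that arrived after injection, while escaped dye can go unseen even in a dark blue organ. Blue tubule counts could thus be near zero in every group, wrongly dismissing an effect on leakage. Total blue area could even make improved reflow look like worse leakage.

Measure leakage by albumin immunohistochemistry. Quench endogenous peroxidase, and check injured tissue with no-primary and DAB-only controls. For each animal and zone, calculate 100 × positive tubules / tubules examined. A positive tubule has luminal or diffuse cytoplasmic staining, and small reabsorption droplets do not qualify.

Assess reflow on adjacent unstained sections. Blue red cells indicate new blood, distended vessels packed with them suggest trapping, and uncolored capillaries suggest failed reflow.

Less albumin with comparable reflow favors pursuing leakage, although it cannot identify which capillaries were protected. Less albumin where blood never returned establishes no protection. Because this approach rests on limited qualitative evidence, confirm that staining agrees with gross color and relative kidney weight.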